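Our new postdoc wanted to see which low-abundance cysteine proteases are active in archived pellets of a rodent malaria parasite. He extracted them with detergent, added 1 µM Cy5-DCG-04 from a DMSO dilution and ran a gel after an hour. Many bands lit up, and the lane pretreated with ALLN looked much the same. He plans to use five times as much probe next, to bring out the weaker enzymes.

Raising the dose may only brighten the background. Bands that survive ALLN are probably nonspecific, a common result when the probe is used as supplied, as an ethyl ester. He should convert it to the free acid by mixing 1 µl of 1 mM stock, 8 µl of water and 1 µl of 100 mM NaOH, then waiting one hour. Used promptly at 1 µM, this should label fewer bystanders and may uncover faint proteases. The size of the benefit is unmeasured, so he should compare both forms, each with and without ALLN.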